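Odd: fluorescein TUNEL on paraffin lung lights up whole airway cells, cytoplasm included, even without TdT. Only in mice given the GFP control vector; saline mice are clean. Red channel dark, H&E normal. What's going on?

Most likely you're seeing GFP itself. Paraffin processing dims it, but strongly expressing cells can stay visible, which fits green cytoplasm only in vector mice. Survival varies between reporters and labs, so check it in your sections.

1. Dewax and rehydrate a vector section and a saline section, mount in aqueous medium with DAPI and image at identical settings. Skip heat retrieval, which may destroy the signal. Green cells only in the vector lung rule out your TUNEL reagents. Anti-GFP in far red on an adjacent section will confirm the source.
2. Switch to red or far-red TUNEL, keeping the no-TdT and DNase-treated controls, and score only nuclear signal. Use the same method for every group.
3. To keep your kit, detect its fluorescein with anti-fluorescein HRP and DAB, blocking endogenous peroxidase first.

If the unstained section is dark, suspect nonspecific label binding, and try diluting the label and washing longer.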